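Can a perfectly repeatable result still mislead? Deleting the last residue of certain protein tails seems to abolish binding to their partner, 14-3-3, in cells. Yet the shortened tail binds only moderately more weakly when made with its essential phosphate attached. The deletion also hinders phosphate attachment, and repetition cannot separate two defects caused by one change.

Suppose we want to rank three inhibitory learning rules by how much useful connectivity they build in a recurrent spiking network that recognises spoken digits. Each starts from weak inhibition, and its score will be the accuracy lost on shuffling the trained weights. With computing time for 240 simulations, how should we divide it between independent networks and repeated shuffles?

That score also bundles two defects. Shuffling erases learned structure, as the deletion weakens binding. It can also strip inhibition from the most strongly driven neurons, probably unsettling the activity on which decoding depends, much as binding depends on the phosphate. More shuffles would only sharpen an inflated estimate, and the most fragile network might win.

A collapse after shuffling doesn't establish a need for learned connectivity, so budget first for never-trained networks with matched excitation/inhibition balance, which can recover nearly all the gain. For each trained network, draw weights from the initial distribution, scale inhibition to its final balance, and freeze them. Check that firing statistics agree, and retrain every readout. Rank rules by trained minus matched accuracy, spending the remaining runs on independent seeds.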